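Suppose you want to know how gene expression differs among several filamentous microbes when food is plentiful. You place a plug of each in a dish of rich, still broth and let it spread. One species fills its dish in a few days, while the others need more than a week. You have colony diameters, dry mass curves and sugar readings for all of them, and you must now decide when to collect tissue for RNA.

That decision needs one more measurement, which is the free amino acids left in the broth. Half can be gone when a mat covers just a fifth of the surface. Biomass can go on rising after they are exhausted, possibly from internal reserves, and leftover sugar does not establish that nitrogen remains. Nor does equal depletion cancel out, because one species may reorganize its metabolism while another barely responds.

First, use one batch of broth at one depth, and keep an uninoculated portion as your reference.

Second, run a pilot for each species, collecting broth from roughly 10% to 80% coverage. For a round mat, coverage is (colony diameter / dish diameter)², so 20% coverage means only 45% of the way across.

Third, filter out the hyphae, precipitate the protein, and measure free amino acids and ammonium with an amino acid analyzer. Ninhydrin against a glycine standard costs less, but it detects ammonium too. Divide the spent concentration by the reference concentration to get the fraction remaining.

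Fourth, starting from 20%, find a coverage for each species that leaves about half or more. If the mats are too small, pool them.

Fifth, freeze and assay broth from every dish you harvest, since a vigorous inoculum runs ahead of schedule.

Sixth, reject depleted cultures before sequencing, using limits set beforehand. A window of 40–70% remaining is sensible, though untested.

Finally, check that the species have similar residual concentrations, and report them. In Phytophthora, high nitrate reductase expression gives an extra warning, but that marker does not carry over to Pythium.

We do not know exactly where starvation responses begin, so compare an earlier harvest if you need reassurance. Recalibrate for each new species, medium or depth, tracking the first nutrient to run out. Do not apply the coverage guide to shaken flasks, agar or host tissue.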